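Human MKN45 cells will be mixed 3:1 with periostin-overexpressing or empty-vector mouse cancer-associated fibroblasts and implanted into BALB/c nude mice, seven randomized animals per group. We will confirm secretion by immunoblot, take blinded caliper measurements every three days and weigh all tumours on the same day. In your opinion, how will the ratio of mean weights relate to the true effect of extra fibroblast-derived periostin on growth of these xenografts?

The species pairing is worth considering, since some mouse ligands work poorly on human receptors. To mislead you here, mouse periostin would have to act very differently on MKN45 cells. That is unlikely, because it is highly conserved and works through conserved integrins and matrix partners. Both groups also share the same pairing, and xenograft stroma becomes largely murine anyway, so the mismatch cannot by itself create a difference between them.

The implanted fibroblasts may also be diluted or replaced by host cells, reducing periostin delivery over time. That would limit what you can say about sustained exposure, but it is part of the treatment you are testing. Extra matrix or fibroblasts could add some weight directly, although they would have to make up a large share of the final tumour to explain a substantial difference. This is unlikely with rapidly expanding MKN45 cells, and histology would show it.

I would expect the ratio of mean weights to be a fair estimate of the true effect of extra fibroblast-derived periostin in these xenografts, with ordinary sampling error and no major systematic bias. Report it as the fold change in tumour mass at that endpoint, using the caliper curves to describe growth rate.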